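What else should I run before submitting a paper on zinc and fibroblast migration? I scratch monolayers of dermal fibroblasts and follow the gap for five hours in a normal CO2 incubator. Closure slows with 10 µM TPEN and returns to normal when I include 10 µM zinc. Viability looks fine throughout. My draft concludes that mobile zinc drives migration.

Run a copper test, because a copper-dependent process would give you the same results. With oxygen present, TPEN draws Cu(I) away from strong ligands by holding it as Cu(II). Your added zinc obstructs this. It dissociates slowly, and it competes even at equilibrium:

log K′ ≈ 16.8 − log[1 + 10^(7.19 − pH) + 10^(15.6 − pZn)]

K′ is TPEN's apparent Cu(I) affinity near neutral pH, and pZn is −log of free molar zinc. At pH 7, just 1 nM free zinc weakens binding about a millionfold.

On one plate, compare vehicle, TPEN, the permeant Cu(I)-selective chelator PSP-2, and PSP-2 premixed with equimolar Cu(I). Try 10 µM PSP-2, expecting roughly half the copper to go in five hours, and check the viability of both forms. Verify the metal changes by inductively coupled plasma mass spectrometry if you can.

If only the unloaded PSP-2 slows closure, copper is implicated and your conclusion needs rewriting. If PSP-2 lowers copper but spares migration, test zinc further with imaging or transporter knockdown, since TPEN also removes manganese and some iron.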